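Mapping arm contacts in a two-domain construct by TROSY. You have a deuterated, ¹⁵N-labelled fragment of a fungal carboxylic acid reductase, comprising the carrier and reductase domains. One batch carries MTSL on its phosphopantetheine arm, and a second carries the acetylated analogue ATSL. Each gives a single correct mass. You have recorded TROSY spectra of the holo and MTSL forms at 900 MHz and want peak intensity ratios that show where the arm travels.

Take the denominator of each ratio from the MTSL sample after reducing it with ascorbate. On a flexible arm, ATSL's slightly different head group can restrict motion and create two long-lived states of identical mass. The most informative peaks may then double, with TROSY just as with HSQC. Dividing by one component roughly doubles the ratio and makes the label seem too distant.

Finish all paramagnetic measurements first. Add a fivefold excess of ascorbic acid from a 200 mM stock to the same tube and leave it for two hours at 25 °C. Avoid DTT and TCEP, which detach the label. Recheck the pH, confirm that bleached peaks have returned and stopped growing, and repeat the acquisition unchanged. Calculate I(paramagnetic)/I(reduced), or, if you measured rates, Γ₂ = R₂(paramagnetic) − R₂(reduced).

Overlay the reference on the holo spectrum, count peaks and look for small shifts. Reject any reference with doubled peaks. Evidence for this ATSL behaviour is limited to one protein, so if your construct cannot tolerate ascorbate, ATSL remains usable provided it passes those checks.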